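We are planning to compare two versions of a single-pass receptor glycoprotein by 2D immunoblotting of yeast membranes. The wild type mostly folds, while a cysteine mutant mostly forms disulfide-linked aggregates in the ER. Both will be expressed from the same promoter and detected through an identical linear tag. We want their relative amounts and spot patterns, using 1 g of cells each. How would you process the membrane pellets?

Many would ask whether the antibody sees both versions equally, but a shared linear tag on denatured protein answers that.

The more consequential difference is that one sample enters the preparation already clumped within a membrane. Identical handling need not give identical recovery from different physical states. Dissolving the bilayer under mild conditions can drive embedded clumps into larger assemblies, probably because surfaces that used to face lipid now fasten onto their neighbours.

If you cleaned these pellets with Triton X-100, the mutant could become resistant to focusing buffer and be removed in the clarifying spin. The folded wild type need not respond that way, and might instead be partly extracted into the wash. Your ratio would reflect two unrelated losses, and a weak mutant pattern could easily be mistaken for degradation in the cell.

Give both samples detergent-free handling followed by direct solubilization. Lyse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, preclear for 5 minutes at 800 × g, and collect the membranes for 45 minutes at 16,000 × g and 4°C. If you want a rinse, use 1 mL of that same buffer. Resuspend each drained pellet in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mix for an hour at room temperature, and clarify for 45 minutes at 20°C. Boil what remains in 4% SDS with DTT and blot it beside an equal proportion of supernatant. Both versions should be mainly in the supernatant before you compare their spots.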